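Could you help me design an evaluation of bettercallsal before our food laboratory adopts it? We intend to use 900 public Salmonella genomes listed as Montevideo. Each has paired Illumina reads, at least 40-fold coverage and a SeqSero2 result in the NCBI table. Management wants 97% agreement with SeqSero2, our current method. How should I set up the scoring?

Your comparator could come from two places, the table or your own computer, and it is tempting to assume that one program means one answer. But archived outputs don't always reproduce, and whenever they serve as an answer key, the newcomer is charged for the key's discrepancies.

With SeqSero2, roughly 5% of stored calls can change on a local run, mostly in one direction, and these can account for most of bettercallsal's apparent mistakes. The reason is unknown, and Montevideo's rate needs measuring, but a gap that size would have you reject a tool that meets your standard.

Run SeqSero2 yourself on all 900, add SISTR, and keep every call in its own column, including the stored one. For each pair of sources, divide matching calls by isolates compared. Count incomplete formulas separately and set probable mixtures aside.

Resolve each group of conflicts with a tree of fliC, fljB or rfb, according to the antigen, including references for the rival serovar. Also cluster the cgMLST profiles and the gene content. Relabel where these and your local calls agree, even if SISTR's cgMLST label still says Montevideo, since that merely names the closest reference. Give management the stored and local comparisons separately, and call both concordance, because bettercallsal's reference names come from the same database.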